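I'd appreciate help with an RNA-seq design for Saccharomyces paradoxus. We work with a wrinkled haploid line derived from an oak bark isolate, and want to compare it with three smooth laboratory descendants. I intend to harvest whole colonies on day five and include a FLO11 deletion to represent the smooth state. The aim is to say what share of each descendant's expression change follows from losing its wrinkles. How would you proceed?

What catches my eye is that one deletion, FLO11, stands for the entire smooth state. In S. cerevisiae F45, flo11Δ changes expression extensively, while cis3Δ becomes smooth with little change. Relying on flo11Δ there inflates the share assigned to smoothness. That contrast is established for bulk RNA from four-day F45 colonies on YPD, so treat it as something to check in your species.

Make two independent deletions of each gene and grow them beside the parent under your five-day conditions. Inspect the colonies, then measure FLO11, TEC1, MGA1, FLO10 and your genes of interest, using the corresponding orthologs, by replicated RT-qPCR.

Should cis3Δ keep its wrinkles or lose most FLO11 expression, find a different smooth mutant. Should both be smooth with matching expression, either will do for the genes tested. Should they be smooth but diverge, start with whichever is more like the parent.

Once cis3Δ passes, put both deletions in the sequencing run, compare effect sizes among each descendant's strongest responders, and base your shares on the less perturbed control.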